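Move one PCR primer, and the commonest clone of a plant transcript can become the minority. Duplicated first exons produce forms that amplify unequally, probably because their untranslated leaders differ. More generally, an apparent abundance reflects how readily a sequence is picked up, as well as how much exists.

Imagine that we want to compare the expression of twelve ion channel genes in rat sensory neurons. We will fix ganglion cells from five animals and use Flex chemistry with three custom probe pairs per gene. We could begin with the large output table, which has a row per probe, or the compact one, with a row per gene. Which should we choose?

Each probe, like each primer, offers its own view of a transcript. The plant worker must run another reaction to get a second view, whereas we already have three, which the compact table merges. A channel with two poor probes would look underexpressed and might be passed over.

That favours the large table. In human Flex data, one probe can outcount another for the same gene more than a hundredfold, and weak probes are common, for uncertain reasons. Our rat probes may behave similarly. To find out, calculate their individual means over all real cells, zeros included. Consider setting aside those below a fifth of their gene's best and averaging the rest per cell before normalising. Because the benefit is unproven, compare with the default totals and flag channels whose order changes.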